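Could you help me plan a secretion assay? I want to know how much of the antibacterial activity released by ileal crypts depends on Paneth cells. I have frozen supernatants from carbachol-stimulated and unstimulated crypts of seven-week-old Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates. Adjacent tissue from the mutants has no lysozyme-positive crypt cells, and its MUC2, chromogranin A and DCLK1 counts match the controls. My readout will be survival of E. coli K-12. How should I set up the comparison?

Treat this as an ordinary Paneth ablation experiment. The cross can lose other small intestinal secretory lineages with age, which matters especially from about six months, but your mice were seven weeks old and those lineages were intact.

Adjust the supernatants to equal crypt numbers, incubate them with equal bacterial inocula, and plate alongside a buffer control. Calculate the fraction killed as 1 − (sample colonies ÷ buffer colonies). Subtract each mouse's unstimulated value, then compare genotypes with mice as the replicates. You can reasonably read reduced killing as Paneth-dependent activity.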